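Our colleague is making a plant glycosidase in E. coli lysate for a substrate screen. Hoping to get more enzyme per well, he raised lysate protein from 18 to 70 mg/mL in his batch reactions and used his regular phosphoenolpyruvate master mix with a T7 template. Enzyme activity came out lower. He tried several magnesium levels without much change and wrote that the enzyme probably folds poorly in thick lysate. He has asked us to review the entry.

Repeat the 70 mg/mL reaction with two and three times the nucleoside triphosphates (NTPs) before drawing any conclusion about folding. Concentrated lysate has a higher NTP optimum than the dilute lysate for which the master mix was designed. Leaving NTPs unchanged can sharply reduce synthesis, and a magnesium series does not test for that.

Supply NTPs from a separate stock, and run the regular, doubled and tripled amounts at both 18 and 70 mg/mL. If output is still climbing, continue toward sixfold. Revisit magnesium at the best level, because nucleotides bind it. Measure the amount of enzyme as well as its activity, so that poor synthesis can be told apart from poor folding. Do not carry the enriched mix back to routine reactions, which it may inhibit.

The evidence for this remedy comes from one reporter under a bacterial promoter, so he should verify it for his T7 template on different days. Success would probably bring him back near his original yield. If more enzyme is the only aim, additional dilute reactions are a better use of lysate.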